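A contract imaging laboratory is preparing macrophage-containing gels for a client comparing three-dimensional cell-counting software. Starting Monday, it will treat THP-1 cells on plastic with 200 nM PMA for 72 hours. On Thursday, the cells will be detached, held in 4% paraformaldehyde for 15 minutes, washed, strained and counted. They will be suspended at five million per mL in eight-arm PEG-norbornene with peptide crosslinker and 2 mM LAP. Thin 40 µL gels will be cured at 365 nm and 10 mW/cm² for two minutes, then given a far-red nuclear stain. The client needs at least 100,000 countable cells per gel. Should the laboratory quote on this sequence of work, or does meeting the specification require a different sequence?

A 40 µL gel at five million cells per mL contains 200,000 cells, twice the specification. PMA-treated THP-1 cells adhere firmly and some will be lost during detachment, washing and straining, but counting follows all three steps. Those losses therefore affect how much culture is needed, without lowering the number loaded into each gel.

The assumption most worth testing is that the cells and the curing chemistry leave each other alone. Live macrophages could be injured by radicals, and their oxidants could conceivably consume crosslinker thiols. Here, however, they are fixed before meeting the precursor, so neither metabolism nor survival matters. Residual formaldehyde could react with the peptide, but washing removes the bulk of it. The cells occupy only around one or two percent of the volume, too little to obstruct the network or seriously shade a thin gel.

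The cure supplies 1.2 J/cm² with 2 mM LAP, an ordinary and sufficient exposure for thiol-norbornene chemistry, which tolerates oxygen well. Gelation should occur within seconds, allowing little settling once the lamp is on. The nuclear dye is added afterwards, so it escapes bleaching by light and radicals, and a small dye diffuses readily through a thin gel into fixed cells.

Countability also holds up. At this density the typical spacing is about 60 µm, several times a nuclear diameter, and straining removes the larger clumps. PEG is transparent, and macrophage and fixative autofluorescence is weak in the far red. Occasional doublets will remain, but half of all nuclei would have to be lost or unresolved before a gel failed. The client requires countable cells, with no requirement that they be alive.

The laboratory should quote on the sequence as written. It can be expected with high confidence to exceed 100,000 countable cells per gel.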